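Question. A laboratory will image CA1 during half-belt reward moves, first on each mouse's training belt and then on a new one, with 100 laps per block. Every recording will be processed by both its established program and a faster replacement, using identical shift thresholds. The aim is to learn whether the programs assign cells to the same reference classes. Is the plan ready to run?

Model answer. One condition always follows the other, which ordinarily entangles its effect with prior learning. A second belt can make CA1 mostly goal-referenced even after equal training, so that history is mistaken for novelty. Findings are mixed across laboratories, and a claim about novelty would need a local retest at matched lap counts.

Here, though, the comparison is between programs reading the same recordings. Any goal bias is present in both inputs, and its origin has no bearing on whether the outputs agree.

The plan is ready without further training or control mice. Run both programs, match the cells, and tabulate their space-referenced, goal-referenced and intermediate assignments against each other. Report agreement for each class and mouse.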